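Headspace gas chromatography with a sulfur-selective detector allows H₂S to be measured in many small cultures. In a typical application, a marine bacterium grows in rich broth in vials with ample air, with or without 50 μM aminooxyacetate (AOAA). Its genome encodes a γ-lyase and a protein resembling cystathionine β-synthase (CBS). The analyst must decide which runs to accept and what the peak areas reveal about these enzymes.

A hurried report would reject larger peaks in treated vials as errors. Yet the apparent CBS may be CysK, a cysteine synthase that removes sulfide even in rich broth. AOAA attacks its cofactor, so continued production elsewhere can enlarge the peak. Check the annotation, calibrate well above the untreated signal, and compare peak areas per unit of cell density. Retain reproducible increases as possible evidence of blocked consumption. Support for this mechanism is indirect and limited to one species, so test whether a cysK deletion raises H₂S and blunts the AOAA response.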